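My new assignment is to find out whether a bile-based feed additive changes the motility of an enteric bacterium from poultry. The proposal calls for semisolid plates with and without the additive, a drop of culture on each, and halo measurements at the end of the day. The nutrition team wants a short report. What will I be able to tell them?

The natural first move is comparing halos at equal agar. But bile salts, even at 0.1%, can soften swim agar and widen halos, so this additive needs checking. I will compare how far identical beads sink into sterile plates over a fixed time at incubation temperature. If the additive softens them, I will try adding agar until firmness matches.

Given larger halos, I could safely write "the additive increased spreading". Writing "it stimulated swimming" or "it merely weakened the gel" would go beyond diameters alone. I will run the beads before inoculating anything.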